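How can a microtubule be covered in motor proteins and yet seem nearly bare? Electron microscopists often judge coverage from a diffraction signal produced by the motors' regular spacing. A motor that binds well but wobbles blurs that spacing, and the signal fades although the motors are still there.

Now take heparin, a sulfated sugar chain. Chemists infer that a fragment's end sugar lacks a particular sulfate if an enzyme can clip it off. Yet many fragments without that sulfate resist, some probably because the enzyme also prefers a certain neighbouring sugar. Unsulfated ends are undercounted.

Each test asks two questions at once, and when it says no, you cannot tell which it has answered.

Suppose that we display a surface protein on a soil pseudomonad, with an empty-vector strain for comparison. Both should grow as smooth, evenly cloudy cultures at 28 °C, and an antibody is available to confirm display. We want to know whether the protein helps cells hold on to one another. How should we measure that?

You might stand the tubes up and watch them clear. But just as diffraction needs order on top of binding, clearing needs drifting cells to collide and build clumps heavy enough to sink. Crystal violet staining, like the choosy enzyme, brings a condition of its own: attachment to a surface. Both could lead us to dismiss a working adhesin.

In a marine bacterium, proteins that change neither assay can still make packed cells harder to separate. For our pseudomonad that is a suspicion, so we test it by supplying the contact ourselves. Spin 5 mL at an OD600 of 0.5 for five minutes at about 3,200 × g. Leave pellet and liquid in place, roll at 33 rpm, and follow the OD at the top for two hours. Adjust these settings until the control disperses gradually. Then, over three independent experiments, look for a slower rise in the expressing strain.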